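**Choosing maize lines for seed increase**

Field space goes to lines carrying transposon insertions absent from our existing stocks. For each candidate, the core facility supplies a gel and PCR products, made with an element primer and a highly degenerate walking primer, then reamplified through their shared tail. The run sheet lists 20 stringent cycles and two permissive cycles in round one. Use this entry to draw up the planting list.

1. **Check the permissive cycle count first.** Accept one to three at 55–65°C, and never more than five. Junctions need one inefficient walker priming event and background needs two, which is probably why a short permissive phase favors junctions.
2. **Request single-primer controls for each new template.** Have them reamplified alongside the complete reaction, since background may only show after round two. Faint smears are acceptable.
3. **Score discrete bands as junctions when the controls lack them.** Demanding nested PCR because maize has so many walker sites adds needless work, as very few site pairs are actually primed.
4. **Repeat with fewer permissive cycles if the walker alone gives bands.** Shortening round two will help little, because it roughly preserves the ratio of junctions to background.
5. **Clone and sequence apparently new bands.** Identical tails prevent direct sequencing with the tail primer. Look for element sequence beyond the primer, followed by flank, since validation covers only one transposon family.
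6. **Plant lines with confirmed new insertions.** Check existing stocks by locus-specific PCR, because a missing band does not prove absence.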